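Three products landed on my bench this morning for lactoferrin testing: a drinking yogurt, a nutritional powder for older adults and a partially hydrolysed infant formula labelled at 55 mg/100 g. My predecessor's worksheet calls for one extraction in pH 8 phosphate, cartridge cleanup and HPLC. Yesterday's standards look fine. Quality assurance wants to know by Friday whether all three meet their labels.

Good standards won't expose protein lost before injection, so I'll spike each product and calculate 100 × (spiked − unspiked) / added. Our buffer often works, but hydrolysed formula recovers very differently between labs, and nobody has tested why. Being below 100 mg/100 g, mine gets two or three extractions.

Anything under 90% moves to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. They work best combined, heparin still binds, and drifting towards pH 8 costs recovery. Only one lab supports this, so I'll spike again afterwards.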